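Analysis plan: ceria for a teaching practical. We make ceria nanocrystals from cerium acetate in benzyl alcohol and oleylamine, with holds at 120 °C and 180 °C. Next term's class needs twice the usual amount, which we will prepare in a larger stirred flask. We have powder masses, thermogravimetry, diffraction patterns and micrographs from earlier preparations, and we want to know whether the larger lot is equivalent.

We will follow the ordinary batch procedure. This mixture causes trouble when pumped alone through narrow, hot tubing, which it clogs. There, the remedy is to feed water alongside it and let the water boil, since steam apparently keeps the reaction droplets moving. Our preparation stays in a stirred flask, with no channel to block, so it needs no water carrier. We will confirm that the liquid reaches both hold temperatures, calculate yield from the powder mass corrected by thermogravimetry, and compare crystal size and shape with the earlier lots.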